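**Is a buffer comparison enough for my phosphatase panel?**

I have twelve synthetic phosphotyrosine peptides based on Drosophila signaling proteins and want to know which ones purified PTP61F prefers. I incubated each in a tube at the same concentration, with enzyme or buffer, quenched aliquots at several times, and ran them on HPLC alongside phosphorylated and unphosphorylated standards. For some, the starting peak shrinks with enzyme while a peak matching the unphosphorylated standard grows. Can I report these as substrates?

Yes, you can report them as peptide substrates in vitro.

Comparing enzyme with buffer becomes unreliable when peptides are fixed to a slide and the only evidence is weaker antibody staining. A phosphatase can cling to a spot and obstruct detection while leaving the phosphate in place, so those experiments need additional work to separate binding from catalysis.

Your chromatograms show the dephosphorylated peptide accumulating in solution. There is no antibody to obstruct, and binding alone would not make a new peak that matches your standard. In fact, yours is the assay people use to confirm array hits.

Convert peak areas to concentrations with your standards, and take the slope of product against time over the early, linear portion. Those initial rates rank the twelve at the concentration you used. For catalytic efficiencies, vary the peptide concentration across KM, fit v = kcat[E][S]/(KM + [S]), and compare kcat/KM. Whether the parent proteins are targets in the fly is a separate question for experiments in cells.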